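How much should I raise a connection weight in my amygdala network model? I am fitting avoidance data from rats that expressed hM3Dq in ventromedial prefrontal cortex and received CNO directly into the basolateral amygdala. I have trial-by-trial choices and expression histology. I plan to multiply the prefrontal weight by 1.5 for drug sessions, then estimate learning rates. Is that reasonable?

The multiplier could be below one. Terminal hM3Dq can suppress transmission, and roughly two-thirds of baseline is a provisional expectation for this synapse in slices. Evidence is sparse, varies between labs, and may not transfer in vivo, so measure the direction first. Co-express channelrhodopsin and record light-evoked currents before and during 10 μM CNO in slices without cortical cell bodies, alongside channelrhodopsin-only controls. Divide drug amplitude by baseline and test for change in either direction. Meanwhile, let your weight fall as well as rise, because forcing an increase could distort the learning rates.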